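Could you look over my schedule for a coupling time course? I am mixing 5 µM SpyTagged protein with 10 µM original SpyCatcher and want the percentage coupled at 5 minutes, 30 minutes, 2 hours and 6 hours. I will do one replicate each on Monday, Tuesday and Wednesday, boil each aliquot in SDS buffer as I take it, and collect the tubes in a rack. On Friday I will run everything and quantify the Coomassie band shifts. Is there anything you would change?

I would drop the Friday gel and run each replicate on its own day. Boiling in SDS may not stop this pair permanently, possibly because some SpyCatcher refolds. Your incomplete reactions contain both partners, so they could keep gaining conjugate in the rack. The bands would still look sharp, and reboiling would not break the extra bonds. An error of roughly twofold seems possible, but the evidence is thin and the dependence on time and temperature is unknown, so you cannot correct for it afterward.

1. Choose a finishing time, and start separate reactions 6 hours, 2 hours, 30 minutes and 5 minutes before it.

2. Have the gel in its tank beforehand. Prepare a reference containing the same amount of tagged protein without SpyCatcher, and use that same reference each day.

3. At the finishing time, add SDS buffer, heat at 95 °C for five minutes, and run the gel immediately. This matters most, because electrophoresis separates the partners.

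4. Calculate the coupled fraction as 1 − U/U0, where U is the unshifted tagged band and U0 is the equally loaded reference band.

If you must store samples, you could add a large excess of free SpyTag peptide before denaturation and freeze aliquots at −80 °C. Those precautions are sensible but unproven, so test your procedure first.

5. Split an incomplete reaction. Run one portion immediately and the rest after your longest intended storage, including thawing and warming.

6. Boil each partner separately in SDS buffer, combine them at your usual concentrations, and run that mixture both fresh and after the same storage. Any conjugate in it formed after denaturation.

7. Adopt storage only if the fresh and stored values agree within replicate variation and the denatured mixture shows negligible conjugate.

Report any samples already stored without these checks as upper bounds, and repeat those reactions.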